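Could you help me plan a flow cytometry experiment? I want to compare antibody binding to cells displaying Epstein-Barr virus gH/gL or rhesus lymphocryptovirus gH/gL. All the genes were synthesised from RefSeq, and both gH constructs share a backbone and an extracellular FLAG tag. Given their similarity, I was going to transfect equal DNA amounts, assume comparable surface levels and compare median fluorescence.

Fix the rhesus gH first, or poor expression could look like poor antibody binding. Its RefSeq entry has a probable assembly error near residue 614 that keeps the frame intact, eliminates a cysteine and sharply lowers expression. Similarity and shared backbones cannot protect against that.

Compare your translation with the independently resequenced strain and several homologues at every position, then rebuild the disputed stretch. Stain original, corrected and Epstein-Barr constructs for FLAG, each with gL, to measure surface levels. Interpret binding to the corrected protein relative to its FLAG signal, since levels may still differ.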